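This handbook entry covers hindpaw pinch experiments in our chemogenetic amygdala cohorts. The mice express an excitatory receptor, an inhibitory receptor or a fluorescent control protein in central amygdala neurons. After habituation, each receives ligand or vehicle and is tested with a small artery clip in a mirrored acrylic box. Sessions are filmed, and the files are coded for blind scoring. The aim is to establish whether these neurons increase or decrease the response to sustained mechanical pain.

1. **Film a baseline after dosing, before touching the paw.** This shows whether treatment alone produces shaking or licking.

2. **Apply the clip for about 60 seconds, and keep filming after removal.** Use a fixed window, initially five minutes, and verify in pilots that it outlasts control recovery. Sensitized mice can lick for minutes while controls quickly stop, and ending the video early loses that difference.

3. **Log the onset and offset of all shaking and licking episodes in every period.** Never omit shaking. It can crowd out licking as the response intensifies, so licking alone could make our most sensitized mice look protected. Report seconds and bouts, since individual licks are too quick to count.

4. **Fix three main outcomes before testing.** These are clip-on shaking time, clip-on licking and licking after removal. Activation and silencing can both lower clip-on licking, and the other two outcomes distinguish them.

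5. **Show the components of any combined score.** If you need one, use (shaking seconds + licking seconds) / observed seconds for the clip period, with overlap counted once. It has not been validated and can stay flat while one behavior replaces the other.

6. **Read the outcomes as a set.** Extra shaking plus persistent licking afterward means a stronger response, even with less clip-on licking. Call an effect analgesic only when responding drops without a substitute pain behavior and the mouse moves normally.

7. **Plot shaking against licking by mouse, and view the bout timelines.** Evidence for the reversal is narrow, and competition is only its probable explanation, so we must check it in our own circuit.

8. **Note jumping and escape attempts, and run an open field.** Activating a circuit can also make mice generally hypervigilant.

9. **Verify the direction with another sustained stimulus, such as mustard oil.** Agreement makes a scoring artifact less likely. A null result for heat latency or formalin licking does not overturn the finding, because those tests can miss an effect, formalin possibly through a ceiling.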